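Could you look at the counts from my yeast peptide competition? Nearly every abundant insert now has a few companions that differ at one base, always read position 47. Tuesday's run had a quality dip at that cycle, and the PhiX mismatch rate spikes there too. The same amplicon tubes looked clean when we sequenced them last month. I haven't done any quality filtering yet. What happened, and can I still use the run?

The companions are almost certainly miscalls from a bad sequencing cycle, since PhiX shows the same spike and the tubes were clean before. The run should be usable.

1. Mask position 47 in every sample and recount by matching the remaining bases to your library list or last month's inserts. This recovers reads that quality filtering would discard.
2. If two real inserts differ only there, use overlapping read 2 if you have it, or count them together.
3. Apply your usual quality filter to the remaining positions, then check that the companions disappear and frequencies match last month's.

Resequence only if you need to distinguish real variants at that base. Send the facility the PhiX plot, as they may rerun it free.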